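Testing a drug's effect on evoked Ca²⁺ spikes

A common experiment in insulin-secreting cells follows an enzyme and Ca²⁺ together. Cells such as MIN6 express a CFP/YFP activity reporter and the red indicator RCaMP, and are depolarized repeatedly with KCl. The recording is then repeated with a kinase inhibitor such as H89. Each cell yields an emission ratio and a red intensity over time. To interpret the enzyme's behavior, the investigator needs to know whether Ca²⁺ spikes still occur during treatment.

That decision requires an indicator sensitive enough to detect a weakened spike. In KCl-pulsed MIN6 cells, H89 can leave RCaMP flat although spiking continues.

Binding offers the probable explanation. The occupied fraction of an indicator is approximately Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺ and n is the Hill coefficient. Kd is around 1 μM for early RCaMPs and 50 nM for YC-Nano50. With n = 2, a hypothetical doubling from 50 to 100 nM spans under 1% of the first indicator's range and 30% of the second's. A strong ionomycin signal therefore gives no assurance about small events.

The procedure uses two matched preparations.

1. Express the activity reporter with RCaMP in one, and YC-Nano50 with RCaMP in the other. The two CFP/YFP sensors must be kept in separate cells.
2. Apply identical KCl pulses to both, with and without drug, and include exchanges of buffer alone. Imposed pulses are preferred because kinase inhibitors can disturb spontaneous oscillations.
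3. Introduce the drug before stimulation and replenish it at each washout.
4. Express YC-Nano50's background-subtracted yellow/cyan ratio and RCaMP's intensity relative to their baselines. Verify that both report each pulse in untreated cells.
5. Identify spikes from YC-Nano50 in both conditions. Each must be timed to a pulse, reverse, and exceed the buffer response.

A response confined to YC-Nano50 is reported as persistent spiking, missed by RCaMP and measured in parallel cells. Two silent indicators support "no detectable spikes" only after resting saturation of YC-Nano50 is excluded. Any Ca²⁺-dependent activity beside a flat Ca²⁺ trace should raise doubts about the detection limit.

Persistence does not imply unchanged amplitude, since high-affinity sensors saturate and buffer Ca²⁺. RCaMP remains useful for separating larger rises, and suffices alone when it resolves spikes in every condition. Supporting evidence is narrow and uncalibrated, leaving off-target effects and direct interference with RCaMP open, so other drugs and cell types need their own paired recordings.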